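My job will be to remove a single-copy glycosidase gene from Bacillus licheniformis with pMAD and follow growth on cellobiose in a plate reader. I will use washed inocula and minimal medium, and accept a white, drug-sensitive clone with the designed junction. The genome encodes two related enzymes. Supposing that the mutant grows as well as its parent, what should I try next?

Before explaining an unchanged phenotype, I should ask what my genotyping covers. It establishes that one place has been edited and that the delivery markers have left. Checks of that sort cannot distinguish a sequence that has been eliminated from one that persists in a new position.

The tempting move is to blame redundancy and delete the two relatives. But if my clone expressed the original gene from another site, it could grow for that reason alone, and I would build a triple mutant on a false premise.

In B. subtilis, pMAD deletion can yield clones with a displaced copy of a formerly single gene. The evidence is slight and the cause unknown, so in B. licheniformis this is only a suspicion, but it is cheap to test. My next experiment would be a PCR with both primers within the removed stretch, at sites that the two relatives don't share. I would run the parent and a water blank alongside, and amplify an unrelated gene from the mutant DNA. A band would mean restreaking and testing a fresh preparation, then replacing the clone if it persisted. Only a blank lane with working controls would send me on to the related enzymes.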